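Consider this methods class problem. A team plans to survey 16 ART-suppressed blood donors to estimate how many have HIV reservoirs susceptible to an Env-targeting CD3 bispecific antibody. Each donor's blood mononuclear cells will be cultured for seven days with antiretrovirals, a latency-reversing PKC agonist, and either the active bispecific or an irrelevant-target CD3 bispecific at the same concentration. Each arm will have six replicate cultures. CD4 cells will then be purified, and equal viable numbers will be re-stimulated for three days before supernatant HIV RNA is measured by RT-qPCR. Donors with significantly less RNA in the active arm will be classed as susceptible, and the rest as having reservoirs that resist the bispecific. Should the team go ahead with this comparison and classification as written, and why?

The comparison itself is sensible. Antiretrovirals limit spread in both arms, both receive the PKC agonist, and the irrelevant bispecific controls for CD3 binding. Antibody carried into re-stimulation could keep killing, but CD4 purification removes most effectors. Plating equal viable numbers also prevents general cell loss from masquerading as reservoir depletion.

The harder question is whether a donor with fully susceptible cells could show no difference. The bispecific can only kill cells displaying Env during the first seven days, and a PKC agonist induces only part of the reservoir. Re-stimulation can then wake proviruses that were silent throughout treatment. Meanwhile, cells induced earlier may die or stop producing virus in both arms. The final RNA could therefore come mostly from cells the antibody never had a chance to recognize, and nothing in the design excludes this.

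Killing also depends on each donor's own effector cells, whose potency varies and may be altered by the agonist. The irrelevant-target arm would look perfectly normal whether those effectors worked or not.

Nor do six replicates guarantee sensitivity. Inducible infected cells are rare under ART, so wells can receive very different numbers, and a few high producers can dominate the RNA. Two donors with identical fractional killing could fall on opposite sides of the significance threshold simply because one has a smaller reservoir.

Can these two arms at least reveal when the agonist has left little for the antibody to remove? They cannot, because any depletion or desensitization it causes occurs in both. Matching makes a positive result credible while leaving a negative ambiguous. Demonstrating initial reactivation would not help either, since strongly induced cells might be the very ones that fail to respond again. And because reservoirs differ between people, one donor's response cannot stand in for another's.

So the team should change both the design and the classification. Alongside the existing arms, culture every donor's cells with vehicle and with agonist alone, under the same antiretrovirals, then re-stimulate equal viable CD4 numbers from all four. Use a prespecified threshold to identify donors in whom agonist alone lowers RNA relative to vehicle. Estimate the antibody's effect against the irrelevant bispecific, with a confidence interval, and call null results in those donors inconclusive. Keep everyone in the report, and describe the remaining nulls only as no detectable reduction.

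I am confident that nonsignificance cannot establish resistance. How often the agonist lowers the readout is something the added arms must measure.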